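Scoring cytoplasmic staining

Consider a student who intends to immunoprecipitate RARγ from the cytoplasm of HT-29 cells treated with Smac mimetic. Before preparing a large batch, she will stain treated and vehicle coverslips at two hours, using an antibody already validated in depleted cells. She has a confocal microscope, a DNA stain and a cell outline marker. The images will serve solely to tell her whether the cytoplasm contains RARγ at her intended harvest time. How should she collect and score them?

The controls for a localization experiment follow from the conclusion it must support. When the conclusion is that a death stimulus releases a protein selectively, or that two stimuli share a release mechanism, a related nuclear protein has to be imaged under each treatment. This student needs only to know that RARγ is in the compartment she will harvest. That answer is the same whichever other proteins accompany it, so ordinary staining for RARγ is sufficient.

1. Seed the coverslips at the density planned for the large batch, and allow the cells to attach and spread.

2. Add Smac mimetic at the intended harvest dose, for which 10 nM is a workable choice. Give the other coverslips an equal volume of vehicle, and incubate for two hours.

3. Fix, permeabilize and block the cells under the conditions validated for the antibody. Stain all coverslips together for RARγ, DNA and the cell outline, including the customary background coverslip without primary antibody.

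4. Choose fields in the DNA channel, then collect optical sections through the middle of the nuclei. Keep laser power and gain constant, and avoid saturation.

5. Outline each intact cell and its nucleus. Define the cytoplasm as the area between these outlines, leaving a narrow gap around the nucleus so that nuclear blur is excluded.

6. Measure mean cytoplasmic intensity in each cell and subtract the corresponding value from the background coverslip. Plot the treated and vehicle values side by side.

7. Score RARγ as present when cytoplasmic staining lies clearly above background, and note the proportion of cells that qualify.

If the treated cells show clear cytoplasmic staining, she records that RARγ is present there at two hours and goes on to prepare the large batch.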